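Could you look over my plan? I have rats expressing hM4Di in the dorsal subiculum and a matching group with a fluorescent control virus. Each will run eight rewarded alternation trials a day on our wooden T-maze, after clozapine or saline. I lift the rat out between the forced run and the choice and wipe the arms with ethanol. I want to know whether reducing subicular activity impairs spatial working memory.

A quick null result could wrongly clear the subiculum. Partly silenced rats may alternate by each arm's look and feel, which wiping leaves intact. Plan rotated sessions alongside standard ones, with at least four drug-free rotation sessions beforehand. Use a symmetrical cross maze, blocking the far arm. Between sample and choice, turn it unpredictably by 90° or 180° either way, reset the block, and start from the same room position. Reward the room location opposite the sample. This makes all intramaze cues unreliable. Match delays, and test the virus-by-drug interaction in both conditions.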